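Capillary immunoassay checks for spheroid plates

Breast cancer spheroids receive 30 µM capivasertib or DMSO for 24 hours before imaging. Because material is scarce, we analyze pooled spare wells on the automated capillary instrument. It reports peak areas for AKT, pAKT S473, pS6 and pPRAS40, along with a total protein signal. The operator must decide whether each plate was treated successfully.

Most operators would first divide pAKT by AKT and flag any sample with a small AKT peak as underloaded. However, sustained ATP-competitive inhibition can deplete AKT within cells, and capillaries register that loss just as membranes do.

1. Assess loading from total protein, because the AKT peak may respond to treatment.
2. Divide each peak area by total protein, then by the corresponding DMSO value. This keeps the changes separate, whereas pAKT/AKT would double if AKT merely halved.
3. Run about three independent pilots and fix limits before imaging begins. Use both the treated values and the DMSO scatter, since no general figure exists for AKT loss.
4. Record which way pAKT moves in those pilots. An increase is usual, but decreases occur with some drug and cell combinations.
5. Release evenly loaded plates with reduced pS6 and pPRAS40, because these report pathway output. Accept either lower or unchanged AKT.
6. Measure viability in parallel and investigate if every peak shrinks, since that suggests cell death, degradation or too little sample.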